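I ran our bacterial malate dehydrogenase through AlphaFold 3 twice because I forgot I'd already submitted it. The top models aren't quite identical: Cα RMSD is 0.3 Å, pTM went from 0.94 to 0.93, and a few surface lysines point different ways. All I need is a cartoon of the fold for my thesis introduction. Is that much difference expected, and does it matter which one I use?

Yes, that much difference is expected, and either model is fine. AlphaFold 3 samples randomly, so runs with different seeds vary slightly. A Cα RMSD of 0.3 Å and a pTM change of 0.01 are negligible, and surface lysines are flexible and won't show in a cartoon anyway.

Take the 0.94 model and make your figure. Coloring by secondary structure shows off the Rossmann fold nicely, and a ray-traced image on white at 300 dpi will print well.

In the legend, call it an AlphaFold 3 prediction, give the pTM and cite the AlphaFold 3 paper. If you show a single chain, mention that it is one subunit, since bacterial malate dehydrogenases are usually dimers or tetramers.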